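In cryo-electron microscopy, a diffraction line is used to tell us how thickly motor proteins coat a microtubule. Motors spaced every 80 ångströms produce it. But let them sway, and the line fades although they are all still attached. To see them, you have to look at their density in the images.

What carries over to other fields is that the measurement needs two things, presence and order, while we read it as reporting only one.

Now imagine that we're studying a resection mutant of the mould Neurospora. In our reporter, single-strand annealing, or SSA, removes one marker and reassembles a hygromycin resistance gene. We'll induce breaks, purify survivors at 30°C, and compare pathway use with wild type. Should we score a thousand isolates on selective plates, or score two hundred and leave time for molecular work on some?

Ask what a positive requires. Again it's two things, and anything lacking the second will vanish from the count. The reassembled gene is our attached motor, and timely growth on the drug is our orderly spacing. If the mutation disturbs that growth, we'll underestimate SSA and may credit end joining with the difference.

Does it? In this mould, we can only suspect so. Fission yeast with impaired resection can carry an SSA product and fail on selective medium, and we don't know why.

So take the second option, because an isolate that won't grow may still have annealed. Go back to the drug-free cultures, choose ten to twenty per strain that show neither marker, and sequence their junctions. If sequence and phenotype agree, your counts stand. Otherwise, move the appropriate fraction into the SSA column. Then measure cutting and the rebuilt junction by qPCR at several times, to learn whether the mutant makes the same product later.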